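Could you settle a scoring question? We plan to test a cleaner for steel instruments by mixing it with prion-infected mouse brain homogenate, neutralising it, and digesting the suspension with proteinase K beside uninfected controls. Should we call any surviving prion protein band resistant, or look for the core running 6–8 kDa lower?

Requiring one signature is risky when real cases can lack it. Fishing trips, for instance, merge in tracking data if every port call needs a position from a transmitter that may go silent there.

Prion protein has such an exception. When dried onto steel and digested in place, it can survive as weaker, unshifted bands, so requiring the shift would miss contamination. But although your cleaner is meant for steel, your protein meets the enzyme in suspension, where the usual trimming is expected.

Take your second option. Look for the move from roughly 25–35 to 19–30 kDa, with the uninfected lanes cleared, and score that core as resistant protein.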